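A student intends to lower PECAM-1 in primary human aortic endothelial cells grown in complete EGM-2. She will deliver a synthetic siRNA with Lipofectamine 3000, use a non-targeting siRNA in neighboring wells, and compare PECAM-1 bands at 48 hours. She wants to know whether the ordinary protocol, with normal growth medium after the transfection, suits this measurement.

The band reflects PECAM-1 made from the cell's own mRNA, minus what has been degraded. The siRNA destroys that mRNA, so the band fades as existing protein turns over.

An overexpression band instead depends on protein made from introduced DNA. That output is poor in these cells, and keeping 5 µM MRT67307 on for the first 24 hours, including after the rinse, raises it four- to fivefold.

No step in this knockdown requires plasmid expression, so that gain does not apply. She should use the standard drug-free protocol and compare against the non-targeting control.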